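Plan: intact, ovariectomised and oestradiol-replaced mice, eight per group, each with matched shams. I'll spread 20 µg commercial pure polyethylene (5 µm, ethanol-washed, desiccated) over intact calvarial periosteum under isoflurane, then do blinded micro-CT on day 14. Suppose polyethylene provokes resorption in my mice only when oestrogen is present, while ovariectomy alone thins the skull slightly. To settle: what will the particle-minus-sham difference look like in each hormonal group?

Let's follow the particles from the vial to the scan. Twenty micrograms of 5 µm polyethylene is roughly 300,000 particles. Some will stay on the spatula or drift under the scalp, but those losses shouldn't depend on hormonal group. The rest don't dissolve or degrade appreciably in two weeks. Macrophages engulf them and recruit osteoclasts, which dissolve mineral that then leaves in the circulation. Polyethylene is nearly invisible to X-rays, so we won't count leftover particles as bone.

Could endotoxin travel with them and cause the resorption? It can stick to polyethylene, and ethanol doesn't guarantee its removal. To mislead us, though, enough would have to survive washing, on a tiny mass of clean commercial material, to drive much of the bone loss. That seems unlikely, and because every group receives the same preparation, uneven contamination wouldn't explain the hormonal pattern. An endotoxin assay on the batch would support attributing the effect to the polymer, but the possibility doesn't change our prediction.

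Now we reach the subtraction. Each sham carries the effects of anaesthesia, incision and its own hormonal state. The thinning from ovariectomy therefore appears in both ovariectomised arms and cancels, as does any bone gained from oestradiol alone. Could thinning leave too little bone for particles to remove? That would take severe depletion, and a slightly thinner skull still has plenty to lose.

So, for bone volume or thickness, we expect particle minus sham to be negative in intact mice, about zero in ovariectomised mice, and negative again with oestradiol, approaching the intact value if replacement is physiological. For porosity or eroded area, the two nonzero differences become positive. Both ovariectomised arms will sit slightly below intact shams in thickness, and we test the oestrogen dependence as the interaction between particles and hormonal group.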